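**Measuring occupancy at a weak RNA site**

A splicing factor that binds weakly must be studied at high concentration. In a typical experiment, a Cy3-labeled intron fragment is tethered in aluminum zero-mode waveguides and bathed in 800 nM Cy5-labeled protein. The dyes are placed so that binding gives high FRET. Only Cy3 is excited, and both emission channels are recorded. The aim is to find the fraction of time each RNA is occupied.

Count a frame as bound only when the donor falls as the acceptor rises. Labeled protein sticks to waveguide surfaces and adds a wandering acceptor signal, even under donor-only excitation, without dimming the donor. A cutoff on FRET efficiency reads this as binding and overestimates occupancy.

Correct the donor intensity D and acceptor intensity A for background and bleed-through. Discard frames where the donor blinks or bleaches to background. Take the median of each molecule's upper donor plateau as D0, then calculate for every frame:

**M = A × (D − D0)²**

Sticking leaves the squared term near zero, whereas binding makes both factors large. Because wells differ in brightness, give each trace its own threshold. Start at one eighth to one quarter of M during clear binding events, provided this exceeds baseline noise. Occupancy is the fraction of retained frames above the threshold.

The score can miss low-FRET binding, and its error rates are unmeasured. Confirm that a nonbinding mutant RNA gives essentially no events with 800 nM labeled protein.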